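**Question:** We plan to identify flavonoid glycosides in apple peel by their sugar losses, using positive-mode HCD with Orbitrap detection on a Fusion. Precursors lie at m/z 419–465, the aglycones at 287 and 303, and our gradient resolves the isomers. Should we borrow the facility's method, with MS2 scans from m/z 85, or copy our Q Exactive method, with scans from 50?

**Best answer:** Mixed spectra from isomers are the usual worry, but your gradient takes care of that.

What separates these methods is how far the signals you need sit from the start of the measuring window. An instrument may accept a wide range without responding evenly across it, so extending one end can cost sensitivity at the other.

Your evidence lies at the heavy end. If the aglycones come through weakly, you could overlook the sugar losses and leave real glycosides unassigned.

Take the facility's method. On a Fusion, fragments above roughly five times the first mass can be poorly detected, probably through inefficient transmission. A start of 50, fine on a Q Exactive, gives useful coverage to about 250, whereas 85 reaches about 425. Labs differ on this, so run one glycoside standard at both starts, with collision energy and ion filling unchanged, and compare absolute aglycone intensities. If you later want tiny fragments from compounds below 250, collect them in a separate scan from 50.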